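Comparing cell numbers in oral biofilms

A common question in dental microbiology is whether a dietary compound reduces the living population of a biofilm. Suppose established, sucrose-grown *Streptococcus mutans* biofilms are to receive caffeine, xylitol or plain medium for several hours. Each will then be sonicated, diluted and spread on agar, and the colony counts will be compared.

This comparison requires equal dispersal. Within four hours, either compound can make biofilms resist sonication that fully disperses controls, and the remaining aggregates count as single colonies, mimicking death. The effect is known in one laboratory strain and is a risk to check in others.

Inspect suspensions and growth surfaces microscopically from about three sonicated biofilms per group. If clumps or residue persist, first try progressively longer sonication, imaging and plating every group to watch for damage. Apply to all groups the shortest routine that disperses the most resistant without lowering viability. Failing that, choose a measurement that needs no single cells.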